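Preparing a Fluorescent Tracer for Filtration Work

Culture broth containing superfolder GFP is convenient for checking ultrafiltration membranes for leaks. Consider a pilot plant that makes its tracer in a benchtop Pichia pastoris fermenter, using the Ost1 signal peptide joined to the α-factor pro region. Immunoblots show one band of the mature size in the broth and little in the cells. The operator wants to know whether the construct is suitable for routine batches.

This leader is costly in wild-type Saccharomyces cerevisiae, where it increases Vps10-dependent loss of GFP to the vacuole. There, Ost1 alone is better, since its cotranslational action replaces the pro region's help with posttranslational entry into the endoplasmic reticulum.

The plant, however, uses Pichia, where vacuolar GFP is negligible and the hybrid secretes efficiently. Adopt the construct as it stands. Experience differs between laboratories, so keep checking yield and band size in routine batches. For a different protein, compare both properties using Ost1 alone, the hybrid and the complete α-factor leader.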